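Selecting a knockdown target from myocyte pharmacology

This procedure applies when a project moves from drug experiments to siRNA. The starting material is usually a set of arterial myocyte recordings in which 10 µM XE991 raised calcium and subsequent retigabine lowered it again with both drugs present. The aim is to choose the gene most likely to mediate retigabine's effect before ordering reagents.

Keep Kv7 genes among the candidates. Roughly half of Kv7.5-containing current withstands this XE991 dose, and retigabine can enlarge it beyond the untreated level. Kv7.4 is strongly inhibited and regains little.

1. Rank subunits by qPCR and confirm by staining, since cultures differ. Brightness is not comparable across antibodies.
2. Approximate the surviving fraction with u = 1/(1 + concentration/IC50), taking about 60 µM for Kv7.5 and 1–5 µM for the others. Measured inhibition is preferable because this estimate can run high.
3. Multiply u by the opener's fold enhancement at the relevant voltage. Values approaching or exceeding one make rescue plausible.
4. Measure clamped current in vehicle (Iv), blocker (Ix) and both drugs (Ir), with Kv7.4 as a reference. This matters most because it tests block directly. Full rescue gives (Ir − Ix)/(Iv − Ix) = 1.
5. Follow voltage with calcium. Repolarization that weakens under stronger block favors silencing the dominant retigabine-sensitive subunit. Activity despite verified, near-total block favors other genes.

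Evidence across labs is inconsistent, so complete these checks before ordering.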